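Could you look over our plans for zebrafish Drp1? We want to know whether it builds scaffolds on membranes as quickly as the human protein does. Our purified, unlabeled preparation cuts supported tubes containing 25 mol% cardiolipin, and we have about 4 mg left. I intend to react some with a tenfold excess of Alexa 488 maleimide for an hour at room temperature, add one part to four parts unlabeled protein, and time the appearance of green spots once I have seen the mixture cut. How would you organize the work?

Start by finding out whether your fluorescent protein works with no unlabeled Drp1 present. In your mixture, the unlabeled four fifths could do all the cutting while the green signal misses working scaffolds, making your assembly times misleading.

In human isoform 3, your labeling recipe essentially abolishes lipid-stimulated GTPase activity at only about one dye per monomer. Results vary between labs and may not transfer to zebrafish, so make the following comparison yourself.

1. Prepare monomeric EGFP (mEGFP) fusions at each terminus and a BODIPY-FL iodoacetamide conjugate. GFP impairs human Drp1 at either end, and labs disagree about which is better. BODIPY-FL can preserve stimulation, but it raises basal activity, possibly through aggregation, and has not been shown to support severing. Check every candidate for solubility and aggregates.

2. Assay each candidate alone, beside unlabeled zebrafish protein. Start from the human conditions of 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Follow phosphate release with malachite green, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC).

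3. Divide the rate with liposomes by the rate without. Provided your wild type is stimulated, discard candidates with a ratio near one. Compare absolute rates as well.

4. Incubate each remaining probe alone with tubes for ten minutes, wash, and confirm binding.

5. Film a probe that passes both tests in the same buffer with 1 mM GTP at 25 °C. One working option for the human protein is 0.5 µM C-terminal mEGFP fusion plus 0.5 µM unlabeled Drp1.

6. In the lipid channel, compare the fraction of tubes cut with an unlabeled control at matched radii. If cutting suffers, check the tubes and then reduce the probe's share. Without adaptors, human Drp1 needs about 20 mol% cardiolipin, cuts less above a 200 nm radius, and fails above 250 nm.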